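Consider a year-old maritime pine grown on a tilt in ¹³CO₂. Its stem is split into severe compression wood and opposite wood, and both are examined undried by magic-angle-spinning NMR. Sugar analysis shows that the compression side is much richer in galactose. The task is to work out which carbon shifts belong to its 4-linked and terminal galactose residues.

Mobility selection requires motion, but this galactan is relatively immobile and disordered. Its broad lines overlap cellulose, interrupting INADEQUATE's carbon-by-carbon trail.

Cross polarisation excites rigid residues, and 30 ms of proton-driven spin diffusion spreads magnetisation mostly within each. A slice at galactose C4 is therefore C = aG + B, where G is the galactose pattern and B is background. Opposite wood gives O ≈ bG + B/k, with b small. Hence C − kO ≈ (a − kb)G, which yields shifts but not amounts.

Apply this at 78.5 ppm (4-linked) and 69.5 ppm (terminal). Estimate k from cellulose at 89 ppm, vary it, and keep stable peaks.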